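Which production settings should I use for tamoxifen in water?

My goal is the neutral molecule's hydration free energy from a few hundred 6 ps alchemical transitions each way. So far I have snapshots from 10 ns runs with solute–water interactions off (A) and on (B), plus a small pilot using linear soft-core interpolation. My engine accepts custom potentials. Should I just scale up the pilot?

Work values from picosecond insertions of large molecules contain a substantial cost for evicting water late. Linear interpolation follows its schedule whether or not that water has left.

You can make the coupling respond by layering enveloping distribution sampling over your soft-core interactions:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))], where β = 1/kT.

State B's forces then carry the weight λ/[λ + (1−λ)exp(sβ(ΔU−E))], where ΔU = U_B − U_A. When s is negative, water that holds ΔU above E raises this weight and gets pushed out earlier. The customary positive s would weaken that push.

Get ΔU's means μ and standard deviations σ from your two snapshot sets, using your production energy definitions and watching for singular overlaps. Let E = (1−λ)μ_A + λμ_B, and try s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

Drive λ linearly both ways, accumulating work that includes the shifting offset. Your answer is the A-to-B Bennett acceptance ratio result plus E(1).

Expect a partial reduction in dissipation, mostly on insertion, and verify it against your pilot. Poor work overlap still calls for slower transitions.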